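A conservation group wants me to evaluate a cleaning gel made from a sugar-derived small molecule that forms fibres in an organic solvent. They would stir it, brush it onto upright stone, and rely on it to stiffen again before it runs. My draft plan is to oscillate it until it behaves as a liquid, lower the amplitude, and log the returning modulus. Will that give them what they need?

Stirring and brushing could be much rougher than merely making it flow. In silicone oil, a fibrous gel can bounce back almost completely from 100% strain, already well into flow, and still recover only about a tenth of its measured G′ after being held at 700%. I can't assume the same of this solvent, but it justifies an extra run.

I'll find the linear range first, then use separate duplicate samples at a modest flowing strain and a much larger one, tentatively 100% and 700%. Frequency, probe strain, shearing time and rest will all match, and I'll cover the samples against evaporation. Each cycle gets scored as 100 × recovered G′ / G′ before any breaking, so that losses add up visibly.

If the scores are similar, the gentler test will do from then on. If the harsh score is far worse, I'll repeat on roughened plates. A comparable loss with a clean edge counts against the gel, whereas a disappearing loss or damaged edge sends me back to fix the measurement.

I'll send both scores with their conditions, and recommend the gel only after checking a brushed portion.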